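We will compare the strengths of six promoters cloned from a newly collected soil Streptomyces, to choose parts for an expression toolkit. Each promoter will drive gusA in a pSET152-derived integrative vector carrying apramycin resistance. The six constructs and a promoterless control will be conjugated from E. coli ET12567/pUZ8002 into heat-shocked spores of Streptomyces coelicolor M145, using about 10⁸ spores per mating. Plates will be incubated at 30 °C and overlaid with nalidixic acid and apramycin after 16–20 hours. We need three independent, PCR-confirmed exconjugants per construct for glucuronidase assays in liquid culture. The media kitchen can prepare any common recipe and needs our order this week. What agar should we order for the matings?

The promoters come from a new soil isolate, but the recipient is S. coelicolor M145, so the agar has to suit that strain and its E. coli donor. The isolate contributes only short pieces of DNA, and its own growth preferences do not travel with them.

Each plasmid starts in ET12567, where it remains unmethylated, so destruction by the methyl-specific restriction systems of M145 should be avoided. A cloned promoter might fire in the donor, but glucuronidase is generally well tolerated there, and a different mating agar would not relieve that burden anyway.

Next, pUZ8002 mobilizes the plasmid into germinating spores. This requires a surface that supports close contact and young mycelium without letting the donor swamp everything. Mannitol soya flour agar does that, and added magnesium generally improves recovery. With about 10⁸ spores, even modest transfer should give far more than three colonies.

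Once inside, the plasmid cannot replicate, so it either integrates, mainly at the φC31 attachment site, or is lost. The overlay then suppresses donors and unmodified recipients. Magnesium can weaken aminoglycoside activity, but at 10 mM the usual apramycin dose should still select cleanly.

The surviving colonies are picked and eventually grown in liquid. Opaque agar and actinorhodin could obscure a blue color on plates, but nothing is being scored that way here. The more plausible stray material is surviving donor, which carries both the construct and glucuronidase activity and could therefore mislead the PCR and the assay.

I would order mannitol soya flour agar, also called MS or SFM, containing 20 g each of mannitol, soya flour and agar per liter of tap water, with sterile MgCl₂ added to 10 mM after autoclaving. The plates should be poured without antibiotics. My one precaution is to restreak separate exconjugants on nalidixic acid and apramycin before PCR. I am very confident that this standard medium will serve for all seven matings.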